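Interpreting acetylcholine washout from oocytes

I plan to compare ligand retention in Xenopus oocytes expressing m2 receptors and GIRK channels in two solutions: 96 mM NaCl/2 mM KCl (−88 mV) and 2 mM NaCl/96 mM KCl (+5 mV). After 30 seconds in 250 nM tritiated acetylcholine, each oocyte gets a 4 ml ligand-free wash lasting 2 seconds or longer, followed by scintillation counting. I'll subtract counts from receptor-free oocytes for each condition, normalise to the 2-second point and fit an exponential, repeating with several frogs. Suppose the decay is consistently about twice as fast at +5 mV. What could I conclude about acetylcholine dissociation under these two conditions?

Scintillation counting reports all tritium remaining with the oocyte, whether receptor-bound, carried in adhering fluid or taken up. High potassium or depolarisation could alter the nonreceptor portions, for example by changing uptake of labelled choline formed by hydrolysis. However, receptor-free oocytes are subtracted in each solution, so a general effect on the cell or ligand is removed. If receptor dissociation were unchanged, the corrected curves should coincide. A false twofold difference would require a large background that occurs only in expressing oocytes, decays over the same seconds and differs between solutions. That is unlikely, since adhering fluid largely leaves before the 2-second reference point and internalised label should leave slowly. Normalisation also removes differences in initial occupancy.

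Rebinding could make retention outlast true dissociation. Yet even a rough carryover of 1 µL into 4 ml leaves only about 60 pM ligand, far below the nanomolar concentrations needed for appreciable occupancy. Some local recapture at the folded membrane is possible, which makes the fitted constants apparent rates, but the geometry and washing are the same in both solutions and are unlikely to create the difference.

The remaining question is attribution, because sodium and potassium change along with voltage. Sodium can modulate this receptor family directly, although it usually weakens agonist binding, so its removal would be expected, if anything, to favour retention. That is opposite to the observed direction. An ionic contribution is not excluded, but it would affect the explanation without invalidating the comparison between conditions.

The supported conclusion is that acetylcholine leaves m2 receptors with an apparent rate about twice as high in the depolarising, high-potassium solution, giving about half the residence time for binding that survives the first 2 seconds. This is consistent with voltage-dependent dissociation. Assigning it to voltage alone would require changing the potential at fixed ionic composition.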